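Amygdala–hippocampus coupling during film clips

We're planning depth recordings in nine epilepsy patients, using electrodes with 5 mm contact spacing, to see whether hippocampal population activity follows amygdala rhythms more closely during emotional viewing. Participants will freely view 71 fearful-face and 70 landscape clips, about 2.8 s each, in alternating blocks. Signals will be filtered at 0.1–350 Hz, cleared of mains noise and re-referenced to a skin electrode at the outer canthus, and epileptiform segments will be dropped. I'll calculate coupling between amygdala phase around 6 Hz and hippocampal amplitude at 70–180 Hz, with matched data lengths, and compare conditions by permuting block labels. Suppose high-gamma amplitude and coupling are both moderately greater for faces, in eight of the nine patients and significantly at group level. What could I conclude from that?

Each analysed channel is the voltage at a depth contact minus the voltage at the outer canthus. That skin site lies beside the lateral rectus and over the orbicularis oculi, so it records saccadic spike potentials and facial muscle activity extending through 70–180 Hz, along with slower deflections from eye movements and blinks. Ocular activity conducted through tissue to the hippocampus is usually modest, but this reference inserts it into every channel at full strength. Hippocampal high gamma is roughly a few microvolts, and periocular bursts can readily match or exceed that.

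A single saccade can therefore put a deflection with energy near 6 Hz into the amygdala channel and a simultaneous high-frequency burst into the hippocampal channel. Their fixed timing yields phase-amplitude coupling without any communication between the structures.

The comparison would cancel this only if eye and face movements were alike in both conditions. Fearful faces and landscapes invite different saccade rates and sizes, blinking and facial reactions, and these tendencies are shared across people. Agreement in eight of nine patients is thus compatible with artefact. Matching data lengths leaves the difference intact, and permuting block labels shows only that it is systematic. The accompanying rise in high gamma is also what contamination would produce, and normalising amplitude would not remove its phase locking.

The result would show that the recorded signals differ between conditions, but it would not establish greater hippocampal activity or stronger amygdala–hippocampus coupling, because the reference could generate both findings. The data should be re-referenced to adjacent contacts 5 mm apart, or to separate nearby white-matter contacts for each structure, which cancels the canthus signal. Running the original analysis on white-matter channels would show whether the effect appears where it should not. A difference that survives local referencing, is confined to grey matter and persists away from saccades and blinks would support the neural interpretation.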